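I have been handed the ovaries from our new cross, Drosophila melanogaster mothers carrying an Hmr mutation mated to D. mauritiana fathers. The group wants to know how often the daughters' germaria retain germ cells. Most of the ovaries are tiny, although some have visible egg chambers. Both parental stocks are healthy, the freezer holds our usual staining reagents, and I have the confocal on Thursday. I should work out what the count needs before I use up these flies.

My habit would be to use the DSHB rat monoclonal anti-Vasa, but whose Vasa will these cells contain? That antibody recognizes melanogaster Vasa and misses simulans Vasa. In melanogaster–simulans hybrids, only the simulans protein is detectable from the germarium through stage 3, so occupied germaria can look empty. The evidence is qualitative and narrow, and I cannot assume that mauritiana behaves alike. I need to check.

First I will find a polyclonal anti-Vasa that stains germaria in both of my parental stocks. Then I will co-stain hybrids with it and the monoclonal, setting exposure on hybrid germaria in case they are dim. The share of polyclonal-positive germaria lacking monoclonal signal will tell me what the monoclonal misses. Bright older chambers cannot settle this, because an allele's protein may appear late.

I will check apparent empties with alpha-spectrin for spectrosomes and fusomes, and Traffic jam for somatic cells. My result will be occupied germaria over all germaria scored, based on the polyclonal, with a note on which ovaries I included.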